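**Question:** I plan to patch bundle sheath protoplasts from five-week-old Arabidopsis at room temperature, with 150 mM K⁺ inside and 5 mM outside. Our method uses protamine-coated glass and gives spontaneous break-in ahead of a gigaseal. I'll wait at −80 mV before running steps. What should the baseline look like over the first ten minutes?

**Best answer:** You'll be applying a customary resting condition to something that hasn't reached its customary starting state. Such defaults can fail, because their reputation for being gentle was earned under other circumstances.

Holding near the K⁺ equilibrium potential is routine after a gigaseal. In these protoplasts without one, expect the inward current often to keep growing until you lose the cell, so waiting for the seal to tighten may cost you the recording. This is one laboratory's experience, with no established mechanism or voltage threshold.

Use a command of 0 mV instead, set before you touch the cell. The current then usually shrinks and levels off within ten minutes, although K⁺ channels remain open. Check resistance and access with small steps, since even a bad seal looks quiet near zero. Brief negative pulses are tolerated, but go back to 0 mV for 20–30 seconds between sweeps.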